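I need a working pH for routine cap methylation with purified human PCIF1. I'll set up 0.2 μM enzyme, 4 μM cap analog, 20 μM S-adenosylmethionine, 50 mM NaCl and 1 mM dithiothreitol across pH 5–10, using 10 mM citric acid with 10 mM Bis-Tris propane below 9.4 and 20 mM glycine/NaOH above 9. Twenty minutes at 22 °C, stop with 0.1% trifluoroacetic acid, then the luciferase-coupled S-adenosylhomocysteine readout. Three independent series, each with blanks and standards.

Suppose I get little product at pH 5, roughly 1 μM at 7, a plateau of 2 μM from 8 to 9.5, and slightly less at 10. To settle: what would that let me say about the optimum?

The signal begins as S-adenosylmethionine, which gives one S-adenosylhomocysteine per methyl transferred. Alkali degrades the donor and opens the cap's methylguanine ring, but twenty minutes at 22 °C should cost little below pH 9.5. The donor's main breakdown products are not S-adenosylhomocysteine, although decay could contribute to the dip at 10.

Substrate exhaustion could flatten a peak. However, 2 μM product leaves half the cap and 90% of the donor, so a hard ceiling would require half the cap to be unusable. Even with first-order depletion, the twofold product difference between pH 7 and 8 would represent only about a 2.4-fold rate difference.

Product could also keep forming after the stop. The acid supplies roughly 13 mM protons, leaving alkaline citrate/Bis-Tris propane mixtures near pH 6–6.5, so these should be read promptly. The glycine mixtures acidify properly, and their agreement with the plateau argues against much inflation.

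The result would support a broad apparent optimum from pH 8 to 9.5, with about half the activity at 7. It would not identify a sharp maximum or catalytic pKa, which would require initial rates. For routine methylation, pH 8 is the sensible choice, giving full yield with the best reagent stability on the plateau.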